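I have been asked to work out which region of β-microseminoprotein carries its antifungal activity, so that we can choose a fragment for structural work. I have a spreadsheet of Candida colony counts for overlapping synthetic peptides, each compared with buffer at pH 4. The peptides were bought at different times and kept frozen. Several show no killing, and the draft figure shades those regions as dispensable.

My map could end up reflecting storage history. Frozen fragments can lose activity reversibly, probably through bound trace calcium, even when the buffer has none added. Before excluding any region, I will reassay every fragment premixed with equimolar EDTA, alongside EDTA alone and a known active peptide. I will map 100 × (1 − colonies with both / colonies with EDTA alone), which allows for chelator toxicity. Nobody knows how complete recovery is, and EDTA cannot mend degradation, so I will confirm decisive negatives with fresh peptide before we choose.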